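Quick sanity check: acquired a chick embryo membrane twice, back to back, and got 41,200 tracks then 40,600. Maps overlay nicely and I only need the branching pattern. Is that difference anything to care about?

No, that's a difference of about 1.5%, well within what you'd expect from small changes in bubble supply between runs. For branching pattern, the good overlay is the check that matters.

Use either map, or register and pool the two to fill in the finest branches a little better.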